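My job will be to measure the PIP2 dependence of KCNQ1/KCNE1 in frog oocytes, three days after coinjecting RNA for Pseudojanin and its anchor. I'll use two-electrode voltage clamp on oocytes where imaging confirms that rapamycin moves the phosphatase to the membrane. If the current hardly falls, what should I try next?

Failed recruitment is the obvious worry, but the imaging excludes it. What I haven't verified is my zero, and an incompletely disabled activity can still dominate a sensitive assay. Periodate-treated proteins pass as sugar-free, yet can bind sugar receptors, possibly through sugars that escape oxidation. My equivalent leftover would be three days of phosphatase action, leaving so little channel current that I'd wrongly call it insensitive.

In mammalian cells, Pseudojanin plus anchor can shut down most of this current without rapamycin. Labs disagree, and in oocytes I can only suspect it. So before believing any ratio, I'll inject one batch with active or phosphatase-dead enzyme, keeping channel and anchor RNA equal, and compare uninduced current densities, smallest included. Basal activity should show as a deficit in the active group. If it does, I'll try a voltage-sensitive phosphatase.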